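How can an eye that responds less to pressure be scored as more sensitive? Touch a rat's cornea with a filament soon after its tear glands are removed, and it may blink less during the press but more on release, for reasons unknown. Add up all the blinks and the deficit disappears into an apparent gain.

Now take kidney cells missing the protein Rac1. Their contraction regulator, RhoA, is overactive in the phase just before division. Grind up a whole dish, and cells in other phases bury the difference. Both measurements add together things that behave differently, and lose the change that mattered.

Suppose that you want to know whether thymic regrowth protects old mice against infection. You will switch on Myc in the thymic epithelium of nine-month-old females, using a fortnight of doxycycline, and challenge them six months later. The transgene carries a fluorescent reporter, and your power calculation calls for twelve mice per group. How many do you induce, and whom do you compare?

Your parts are whole animals. A mouse with a regrown thymus corresponds to the pressure blink, or the cell about to divide, and a mouse without one to everything else in the total. The dish is the closer match, because a nonresponder merely looks old and doesn't push the other way. So pooling will make good protection look feeble.

Here is what you couldn't have guessed. Only about one induced mouse in three regrows its thymus, although that estimate is rough. The reporter is expressed equally well in the failures, and we don't know why they fail.

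So induce at least 36, and more to cover bad luck and deaths. Don't wait for necropsy to sort them, because infection quickly shrinks the organ. Scan the upper chest by ultrasound at about 40 MHz shortly before challenge, using a volume cutoff already calibrated against thymic cell counts in unchallenged mice. Check baseline health, since regrowth isn't randomized. Then, beside the pooled result, present enlarged transgenics, unenlarged transgenics, treated aged littermates and young controls as four separate groups.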